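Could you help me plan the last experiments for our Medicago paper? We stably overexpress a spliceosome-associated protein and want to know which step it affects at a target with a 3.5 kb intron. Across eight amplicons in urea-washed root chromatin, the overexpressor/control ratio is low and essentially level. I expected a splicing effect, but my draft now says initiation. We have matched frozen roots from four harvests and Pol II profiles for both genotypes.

Keep splicing under consideration. Slowly degraded lariats left on chromatin could supply enough 3' signal to conceal its expected slope. I would proceed in this order.

First, run all eight amplicons on total RNA from the matched roots, with genomic DNA standards. Establish the control's shape before reading ratios. A 5'-to-3' decline means lariat degradation outruns elongation, making a rising overexpressor/control ratio evidence for slower splicing. A rising control makes it evidence for faster splicing.

Second, estimate the speed change from the fold change in Pol II termination-window/gene-body reads, assuming constant termination dwell time.

Third, fit total and chromatin ratios together, weighted by replicate errors, using S(x) = F[(L − x)/v + 1/ks + fx/kd]. L is intron length, x is position, and v and kd are elongation and lariat degradation speeds. Estimate changes in initiation F and processing ks, plus one chromatin retention fraction f. For total RNA, f is 1.

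Finally, challenge the fit, since retention rests on limited evidence. See whether f = 0 predicts a chromatin decline you lack, vary the baseline rates, and try slower lariat degradation. Cross-check with spliced/unspliced ratios, measuring mRNA half-life in both genotypes.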